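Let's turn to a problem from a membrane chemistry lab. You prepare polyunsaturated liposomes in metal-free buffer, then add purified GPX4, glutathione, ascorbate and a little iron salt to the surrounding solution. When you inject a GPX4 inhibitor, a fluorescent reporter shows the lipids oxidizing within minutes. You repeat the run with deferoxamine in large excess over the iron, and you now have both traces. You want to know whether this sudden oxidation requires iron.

A chelator experiment reports only on iron that the chelator can reach. That becomes a problem in living cells when light rapidly destroys GPX4. Deferoxamine stays largely outside, so it may protect the neighbors while the triggered cells die, even after hours of pretreatment. There you would want something permeable, such as 100 µM 2,2′-bipyridyl.

Our reaction is fast too, but where did we put the iron? We pipetted it into the surrounding solution, exactly where the deferoxamine goes. No membrane separates them.

So read your traces in the ordinary way. Subtract the baseline and compare the oxidation rates. If deferoxamine suppresses the rise, that supports a requirement for iron. If the rise is unchanged, you have evidence against one, and you cannot blame poor entry. You have no reason to switch chelators.

The cellular findings are themselves mixed between labs, so test them before relying on them in cells. In this cuvette, you can check your reading simply by leaving out the iron salt.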